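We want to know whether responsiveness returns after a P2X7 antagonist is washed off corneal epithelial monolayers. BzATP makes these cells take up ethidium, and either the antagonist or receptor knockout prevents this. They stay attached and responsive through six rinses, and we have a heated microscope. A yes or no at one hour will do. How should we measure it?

Damage from washing is the obvious concern, but your cells tolerate the rinses. A subtler one is that an easily produced signal can exaggerate a more demanding function. Cells can admit ethidium yet exclude the larger TO-PRO-3, so claiming the canonical large pore takes both dyes and a comparison of onset times.

Your monolayers may well have that restricted permeability, but it can't change your answer. You are asking only whether a receptor-dependent response returns, and uptake by either route would show that.

Use ordinary ethidium counts. Prepare never-blocked, continuously blocked and washed-out wells, rinsed equally, each with a vehicle partner. At one hour, stimulate for 20 minutes and count attached cells above the vehicle threshold. Uptake clearly above the continuously blocked level means that responsiveness has returned.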